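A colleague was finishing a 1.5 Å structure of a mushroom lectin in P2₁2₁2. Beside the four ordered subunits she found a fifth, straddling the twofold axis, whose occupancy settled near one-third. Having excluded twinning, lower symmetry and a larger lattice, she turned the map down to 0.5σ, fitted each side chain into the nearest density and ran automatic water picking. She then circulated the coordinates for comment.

Those side chains and waters may belong to the subunit's superimposed mate. She should rebuild in a temporary tripled cell, with three identical translated sets of ordered subunits and the fifth placed once without clashes, all fully occupied. For alternation along b, she should reindex as (h, 3k, l). The essential step is extending her free-R flags over all unmeasured reflections, because REFMAC5 then supplies calculated terms that disentangle the mates. That also flatters the fit, so rotamers need independent checking. For deposition, she should collapse the model, restore 0.33 occupancy and refine against the original data.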